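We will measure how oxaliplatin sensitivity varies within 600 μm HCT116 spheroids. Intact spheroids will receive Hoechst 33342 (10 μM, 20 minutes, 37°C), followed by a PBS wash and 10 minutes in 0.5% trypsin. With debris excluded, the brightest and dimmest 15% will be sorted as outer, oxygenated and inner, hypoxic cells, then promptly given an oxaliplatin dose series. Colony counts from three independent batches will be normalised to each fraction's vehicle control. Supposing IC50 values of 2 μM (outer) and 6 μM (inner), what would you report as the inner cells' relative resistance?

The IC50 ratio is 6/2, so I want to know whether anything besides position in the spheroid could produce that factor of three. The clearest difference is the dye, since the outer cells are selected for carrying much more of a DNA-binding compound. If Hoechst or the sorting laser simply kills some of them, each fraction's vehicle control cancels the loss, as it cancels poor plating by inner cells. It would not cancel sensitisation to oxaliplatin. To explain the result, though, the dye would have to triple the sensitivity of the outer cells that still form colonies. A 20 minute pulse at 10 μM is an ordinary viable stain, and I would expect any interaction to be much smaller. Staining dissociated cells to the two sorted intensities before dosing would check this.

Outer cells also meet trypsin first, while the core may dissociate incompletely. Again, simple losses cancel, and I doubt that a few extra minutes of proteolysis would shift platinum sensitivity threefold. Provided single cells are sorted and the spheroids break up fully, the two extremes should be well enriched for outer and inner cells. Modest mixing would tend to shrink the difference.

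Then I consider what the cells experience during treatment. Both fractions are dosed after dissociation, so drug penetration is equal, and the inner cells will have reoxygenated unless deliberately kept hypoxic. Prompt dosing should preserve slower-changing properties such as quiescence, but I cannot attribute the difference specifically to low oxygen.

I would report the inner cells as threefold more resistant to oxaliplatin than the outer cells (IC50 6 μM versus 2 μM), with an interval from the three paired batch ratios. I would describe this as clonogenic resistance of freshly isolated inner cells, which may differ from their resistance within an intact spheroid.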